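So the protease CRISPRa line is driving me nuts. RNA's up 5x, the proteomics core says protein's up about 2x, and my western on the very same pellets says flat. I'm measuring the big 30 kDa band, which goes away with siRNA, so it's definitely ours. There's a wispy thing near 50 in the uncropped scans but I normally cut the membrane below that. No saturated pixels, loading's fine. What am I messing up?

My bet is that you're cutting off the increase. Losing the 30 kDa band with siRNA shows it depends on your gene, but it can still stay flat after activation while a fainter band rises. That varies by protein, so test it below.

Many proteases are made as larger precursors, so 30 kDa may be the mature form and 50 the proenzyme. If processing is limiting, precursor accumulates while the mature band stays flat, and proteomics counts peptides from both. The precursor could look wispy because your antibody recognizes it poorly.

1. Check the predicted precursor size and your antibody's epitope, then compare the 50 kDa signal across your uncropped scans.
2. Ask the core for peptide-level results. Propeptide peptides rising more than those from the mature chain would support this.
3. Run control, CRISPRa and CRISPRa plus siRNA on an uncut membrane. If the upper band rises and then disappears with siRNA, it's yours. Quantify and report both forms separately, since the big band would swamp a sum, ideally confirming with a propeptide antibody.

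If that band doesn't respond, run a twofold dilution series, since a strong band can plateau without saturating any pixels. Then try lysing directly in hot SDS, in case the core extracts a pool that your buffer misses. Targeted mass spectrometry is the fallback.

Fivefold RNA giving twofold protein is quite ordinary. But if you need more active protease, run an activity assay, because your flat band may be telling you that you haven't gained any. Check the conditioned medium too, as excess proenzyme is often secreted.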